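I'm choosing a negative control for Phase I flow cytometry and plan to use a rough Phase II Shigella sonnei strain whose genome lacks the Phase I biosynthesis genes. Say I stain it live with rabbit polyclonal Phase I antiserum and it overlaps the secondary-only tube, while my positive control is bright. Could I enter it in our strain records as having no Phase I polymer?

Yes. A dim live stain is deceptive in the deep-rough ΔgalU mutant, which still makes an amino-bearing Phase I capsule and needs a night in 0.5% formalin before washing to stain well.

Your strain is rough for a different reason: it lacks the genes to make the polymer at all. There is nothing for fixation to reveal, and polymer-negative cells remain negative when fixed. Your reading would simply agree with the genotype. Record the polymer as absent and use the strain as your negative control.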